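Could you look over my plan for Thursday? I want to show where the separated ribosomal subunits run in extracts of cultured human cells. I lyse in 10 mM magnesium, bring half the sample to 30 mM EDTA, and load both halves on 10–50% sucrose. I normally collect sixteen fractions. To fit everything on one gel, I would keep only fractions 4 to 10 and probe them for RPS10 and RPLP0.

Save all sixteen, especially the uppermost ones. That much EDTA seems to strip virtually all RPS10 off the small subunit, so your trimmed blot could miss it altogether. RPLP0 partly detaches from the large subunit as well.

Divide each fraction between RNA and protein extraction. Find the 18S and 28S peaks separately for each condition, then compare complete blots against those positions. Expect treated RPS10 near the top, away from 18S. This behavior is documented only narrowly, so let your own RNA profiles decide which antibodies can serve as markers.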